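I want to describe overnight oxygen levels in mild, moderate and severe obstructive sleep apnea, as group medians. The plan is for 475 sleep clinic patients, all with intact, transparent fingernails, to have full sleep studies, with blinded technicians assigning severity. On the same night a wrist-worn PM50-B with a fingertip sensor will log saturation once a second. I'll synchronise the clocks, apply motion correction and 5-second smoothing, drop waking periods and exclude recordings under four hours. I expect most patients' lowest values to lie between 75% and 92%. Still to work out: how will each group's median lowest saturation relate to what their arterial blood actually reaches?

A haemoglobin molecule crossing the lungs during an apnea finds progressively less oxygen, so arterial saturation slides over tens of seconds until breathing resumes. It then travels to the fingertip, giving up almost no oxygen before reaching the pulsing arterioles that the sensor reads. The trough arrives perhaps 10 to 30 seconds late, but largely intact.

Processing could miss that brief state. However, saturation typically falls by only a fraction of a point per second, so 5-second smoothing should raise the minimum by roughly a point or less, with a little more from internal averaging. Some blood arrives during the arousal and may be discarded as movement or waking, but apneas recur, and a nearly equal trough will usually survive.

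The optical reading could also misreport the molecule's state. Between 75% and 92%, however, it lies within the usual 70–100% calibration range, where individual errors are roughly two to three points. The nails present no obstacle, and medians suppress random scatter, although not shared bias. Darker skin or poor perfusion can add error, especially at lower saturations, but changing the overall description would take a group-wide shift of around five points, which is unlikely. A few poorly measured values below 70% would barely move a median.

Each group's median lowest saturation should therefore approximate its true arterial counterpart, within roughly two to three percentage points and perhaps slightly high. The decline from mild to moderate to severe should be preserved, with the greatest uncertainty in the severe group.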